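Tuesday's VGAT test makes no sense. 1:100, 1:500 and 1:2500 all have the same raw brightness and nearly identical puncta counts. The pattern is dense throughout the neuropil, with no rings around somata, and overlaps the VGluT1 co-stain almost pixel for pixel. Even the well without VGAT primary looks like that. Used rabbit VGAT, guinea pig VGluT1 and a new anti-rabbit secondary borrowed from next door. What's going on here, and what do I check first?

The borrowed anti-rabbit is most likely binding your guinea pig VGluT1 antibody. That would explain the excitatory pattern and why VGAT primary makes no difference.

1. Check the label for cross-adsorption against guinea pig, which even highly cross-adsorbed secondaries can lack.
2. Stain with VGluT1 primary and only the borrowed secondary. Signal confirms cross-reactivity, provided a secondary-only well is blank.
3. Image VGluT1 with only its own secondary in both channels. Signal in the VGAT channel means bleed-through, so use narrower filters or better separated dyes.

If both tests are blank, check for contaminated or swapped tubes.

For cross-reactivity, switch to an anti-rabbit adsorbed against guinea pig and repeat the titration, since Tuesday's can't be interpreted. Include VGAT alone, which should give sparser puncta outlining somata.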